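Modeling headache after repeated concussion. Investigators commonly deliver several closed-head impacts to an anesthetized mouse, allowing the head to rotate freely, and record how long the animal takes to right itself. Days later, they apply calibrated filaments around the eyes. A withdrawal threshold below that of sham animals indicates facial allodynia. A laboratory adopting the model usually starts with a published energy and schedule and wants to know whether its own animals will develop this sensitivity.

The answer can turn on a few millimeters of placement. Impacts over bregma tend to lower thresholds clearly, whereas identical impacts about 5 mm forward can leave them almost unchanged. Both delay righting similarly, so reproducing the energy, schedule and duration of unconsciousness does not establish a headache model. Position the head by external landmarks, confirm contact over bregma with an inked piston, and draw predictions only from work using that site. This pattern rests on limited evidence in males, so pilot any alternative site alongside bregma and sham groups.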